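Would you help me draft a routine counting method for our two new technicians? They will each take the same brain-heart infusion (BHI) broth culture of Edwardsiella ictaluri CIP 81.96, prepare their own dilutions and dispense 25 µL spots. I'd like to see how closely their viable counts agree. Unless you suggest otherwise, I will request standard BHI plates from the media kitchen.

Change the request to BHI agar with 100 U/mL bovine liver catalase. Standard plates give patchy, uncountable growth with this strain however well someone pipettes, and the supplement restores distinct colonies.

Ask the kitchen to add fresh, filter-sterilized enzyme after the autoclaved agar reaches 45–50 °C, using 40 mg per litre for a 2,500 U/mg powder. They should pour right away and refrigerate the plates in darkness.

Have each technician spot tenfold dilutions, incubate at 30 °C, and count the following morning and at 48 hours. The mean spot count times the dilution factor, divided by 0.025 mL, gives colony-forming units per millilitre.

"How much can I trust those plates, and what if we still can't read them?"

You can trust them to give separate colonies of this strain, though complete recovery of live cells is unproven. If they are unreadable, look for wet agar or an unsuitable dilution range, and drop some enzyme into hydrogen peroxide. Replace it if no bubbles appear. Correct whichever fault you find, then repeat on fresh catalase plates.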